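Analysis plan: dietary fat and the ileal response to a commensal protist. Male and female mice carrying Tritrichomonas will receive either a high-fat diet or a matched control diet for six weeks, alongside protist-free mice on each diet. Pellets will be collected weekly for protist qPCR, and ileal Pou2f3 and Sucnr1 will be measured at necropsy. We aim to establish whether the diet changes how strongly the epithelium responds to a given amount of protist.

The burden covariate will be cecal Tritrichomonas copies. Pellets will only confirm colonization and flag large losses, because shedding can hold steady while the cecal population shrinks. Adjusting for fecal copies could therefore make a loss of protists look like an epithelial defect.

We will extract about 150 mg of cecal contents per mouse, bead-beating before and after five minutes at 95°C, and run ribosomal DNA qPCR against purified amplicon diluted from 10⁷ copies downward. Each transcript will be fitted as expression ~ cecal burden + diet + sex. If both diets share one line, we will report an association with burden. Only a gap at comparable burdens will prompt work on metabolism or immune suppression.

Ileal contents will not serve as the covariate, since they amplify erratically. Neither will cecal succinate, which can remain high as the response weakens.

The basis for this choice is limited, correlational and drawn from protist co-infection. We will check that it holds for diet by plotting expression against cecal and fecal copies separately.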